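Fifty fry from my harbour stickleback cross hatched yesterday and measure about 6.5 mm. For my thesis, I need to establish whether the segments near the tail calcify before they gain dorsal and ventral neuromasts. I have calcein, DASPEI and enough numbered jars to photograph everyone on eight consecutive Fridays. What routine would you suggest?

Each photograph records whichever neuromasts labelled that day. After repeated DASPEI baths, labelling is said to become unreliable, so new neuromasts could falsely appear to trail calcification.

Reserve ten fry for weekly plate imaging with calcein only. Use the other forty in batches of five, giving calcein on Thursday and their only DASPEI bath (0.025%, 15 minutes) on Friday. Photograph and retire each batch, then compare neuromast patterns across plate counts.

This caution is anecdotal, and experience elsewhere is mixed. Test it by restaining spare fry every Friday alongside stage-matched siblings new to DASPEI.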